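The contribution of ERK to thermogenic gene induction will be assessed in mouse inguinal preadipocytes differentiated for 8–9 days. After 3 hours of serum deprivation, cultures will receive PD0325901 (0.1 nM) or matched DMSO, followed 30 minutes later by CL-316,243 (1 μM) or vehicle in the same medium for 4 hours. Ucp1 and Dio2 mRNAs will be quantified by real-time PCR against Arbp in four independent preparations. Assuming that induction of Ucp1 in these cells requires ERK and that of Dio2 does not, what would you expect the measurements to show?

The design relies on PD0325901 suppressing MEK strongly enough to keep ERK inactive throughout stimulation. The compound is very potent, but its half-maximal concentrations are roughly a few tenths of a nanomolar to a few nanomolar, even with purified enzyme or sensitive tumour lines. Near-complete suppression in cultured cells usually calls for tens to hundreds of nanomolar or more.

The planned 0.1 nM lies below even the half-maximal range. As a rough estimate, simple binding with a half-maximal concentration of 0.3 to 3 nM gives only about 3 to 25% inhibition. Because the kinase cascade can have spare capacity, the effect on transcription may be smaller still. A clear block would require these cells to be tens of times more sensitive than those favourable figures suggest, which is unlikely.

Potency figures from enzymes and lean cells also assume that the added drug remains available. Differentiated adipocytes contain lipid droplets that can take up a lipophilic inhibitor, and 0.1 nM supplies only 0.1 pmol per millilitre. The size of this loss is uncertain, but it can only weaken an already inadequate dose. The absence of serum reduces protein binding without making up the shortfall.

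CL-316,243 should therefore induce both Ucp1 and Dio2 to about the same extent with PD0325901 as with DMSO, with at most a small reduction in Ucp1. This would wrongly suggest that neither gene requires ERK. The concentration should be checked for a unit error and raised to roughly 100 nM to 1 μM, with loss of phospho-ERK confirmed in parallel wells shortly after stimulation and at four hours. Under those conditions, Ucp1 induction should fall sharply while Dio2 induction persists.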